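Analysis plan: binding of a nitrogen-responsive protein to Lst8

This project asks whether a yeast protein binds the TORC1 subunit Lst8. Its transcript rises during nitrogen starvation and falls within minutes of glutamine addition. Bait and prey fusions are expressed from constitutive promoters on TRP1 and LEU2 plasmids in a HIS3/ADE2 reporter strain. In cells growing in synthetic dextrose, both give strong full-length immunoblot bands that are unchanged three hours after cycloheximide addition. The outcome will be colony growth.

Choice of medium. Nutrient-containing agar can conceal binding when feeding sends one partner rapidly to the proteasome, and that is the case for adding MG-132 to the plates. Here only the transcript falls quickly. Both fusions are abundant and long-lived in the assay medium, and neither uses the starvation-responsive promoter. We will therefore use ordinary plates without inhibitors.

Procedure. We will adjust cultures to an OD600 of 1 and spot tenfold dilutions on −Leu/−Trp, −Leu/−Trp/−His and −Leu/−Trp/−Ade. Each plate will carry the test pair, Lst8 with a known partner, and Lst8 with an unrelated prey. Photographs will be taken after three days at 30°C.

Decision rule. We will report an interaction if the test pair grows at greater dilution than the unrelated prey on either selection, provided their growth on −Leu/−Trp is similar. A failed positive control will invalidate the run. If the controls behave and the pair stays at background, we will report no interaction detected with these fusions. A positive will go forward to a pull-down.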